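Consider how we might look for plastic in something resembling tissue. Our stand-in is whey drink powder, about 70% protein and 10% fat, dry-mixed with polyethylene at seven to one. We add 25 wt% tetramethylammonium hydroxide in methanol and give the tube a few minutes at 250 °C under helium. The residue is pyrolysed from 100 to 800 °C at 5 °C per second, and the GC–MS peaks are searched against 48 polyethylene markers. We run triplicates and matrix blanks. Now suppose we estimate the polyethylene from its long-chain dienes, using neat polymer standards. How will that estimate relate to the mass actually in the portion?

We first ask whether the hot base could remove some polyethylene along with the matrix. Tetramethylammonium hydroxide cleaves and methylates esters and amides, turning fat and much of the protein into volatile products. Polyethylene has only a saturated carbon backbone, with no such bonds to attack. It melts at 250 °C, but appreciable thermal cracking under helium needs roughly 400 °C, so a few minutes of pretreatment leaves it in the tube essentially intact.

During the ramp, it then breaks into its usual series of alkanes, alkenes and terminal dienes, much as the neat standards do. The long-chain dienes suit our purpose because fat yields very little of them, and most of the fat has already left as methyl esters. With polyethylene making up an eighth of the mixture, its signal should dwarf any background, which our matrix blanks will reveal.

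We therefore expect the estimate to be close to the polyethylene mass actually in the portion, within normal calibration and replicate error.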